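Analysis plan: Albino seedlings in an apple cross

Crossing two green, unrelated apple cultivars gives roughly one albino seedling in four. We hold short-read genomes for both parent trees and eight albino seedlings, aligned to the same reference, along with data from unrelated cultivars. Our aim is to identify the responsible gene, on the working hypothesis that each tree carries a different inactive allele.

Candidate selection will use the seedlings alone. Any annotated gene qualifies if all eight share at least two rare heterozygous variants in its coding or splice regions. We will not require parental calls, because one overlooked allele in either tree would eliminate the true gene without warning.

Each variant will next be tagged as seed parent, pollen parent, both or neither. Pairs contributed by opposite trees will rank highest, and pairs with a "neither" tag will stay under consideration.

Every such tag will trigger a review of parent and seedling alignments, however confident the genotypes. We will record depth, alternate reads on each strand, nearby indels and repeat context. Matching reads in a tree will support transmission, low coverage will count as undecided, and a similar signal across unrelated cultivars will suggest an artifact. Exclusion on inheritance will require read evidence. Finalists will undergo Sanger confirmation.

Support for this ordering comes from a single human family, so its benefit in apple is unknown. We will gauge it by counting well-supported shared variants called in neither tree, separately inside and outside repeats. Deletions and homozygous variants will be searched separately.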